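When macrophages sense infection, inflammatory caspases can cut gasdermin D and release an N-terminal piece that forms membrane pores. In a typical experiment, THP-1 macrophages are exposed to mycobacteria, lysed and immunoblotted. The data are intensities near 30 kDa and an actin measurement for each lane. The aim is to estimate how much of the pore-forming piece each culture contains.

The usual approach integrates everything near 30 kDa, which can combine two fragments. Let C be the canonical fragment's intensity and X its neighbor's. Measuring C + X inflates C by a factor of 1 + X/C, doubling it when they are equal. A second antibody can recognize both, leaving X in the sum.

Isolating C therefore requires knowing exactly where it runs. Load lysate from THP-1 cells treated with LPS and then nigericin on the same gel, resolve the bands, and divide only the co-migrating one by actin. Limited evidence favors the upper band, so let alignment decide.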